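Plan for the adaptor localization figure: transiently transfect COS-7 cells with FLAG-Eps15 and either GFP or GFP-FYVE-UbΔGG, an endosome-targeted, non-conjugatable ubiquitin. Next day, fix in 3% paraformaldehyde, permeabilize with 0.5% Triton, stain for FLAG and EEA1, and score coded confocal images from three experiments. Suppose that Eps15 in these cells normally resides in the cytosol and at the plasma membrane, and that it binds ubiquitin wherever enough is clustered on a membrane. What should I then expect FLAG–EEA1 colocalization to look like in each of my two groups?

The obvious expectation is little FLAG–EEA1 overlap with GFP and a clear increase with GFP-FYVE-UbΔGG. With GFP, Eps15 should appear as a cytosolic haze with fine plasma membrane puncta, overlapping EEA1 mostly by chance. The FYVE fusion binds PI3P and concentrates ubiquitin on early endosomes, so Eps15 should follow it there. Deleting the terminal glycines prevents conjugation but leaves intact the Ile44 surface that Eps15's ubiquitin-interacting motifs recognize.

What could undo this is that EEA1 also uses a FYVE domain to bind PI3P. If the fusion displaced it, Eps15 could reach endosomes that no longer stained for the marker, and overlap would look falsely low. That would require EEA1 to be largely stripped from the membranes in most scored cells. However, EEA1 is a dimer that also binds Rab5, and it should remain detectable at moderate fusion levels. The brightest cells may have weaker EEA1 staining or swollen endosomes, but partial dimming still leaves identifiable structures to score. Any such competition would shrink the difference between groups and could not create it.

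The straightforward prediction therefore holds. GFP cells should show low, background colocalization, while GFP-FYVE-UbΔGG cells should show distinct FLAG puncta or rings on EEA1-positive, GFP-positive endosomes, with some Eps15 remaining in the cytosol and at the plasma membrane.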